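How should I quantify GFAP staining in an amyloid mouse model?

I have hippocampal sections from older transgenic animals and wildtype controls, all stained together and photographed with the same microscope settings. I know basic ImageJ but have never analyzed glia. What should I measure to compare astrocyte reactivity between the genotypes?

Most people would draw around the hippocampus, threshold it and read off percent area. Keep that number, but be aware that it can come out lower in transgenics with obvious gliosis. Astrocytes form bright clumps at plaques, while the remaining tissue may lose GFAP.

To see the clumps separately, take the binary mask from your fixed threshold and run Analyze Particles on it. With the scale calibrated, enter 1400–Infinity µm², leave circularity at 0–1 and choose Show Masks. Don't apply watershed or fill holes. That size is a starting point from 40 µm sections at 10×, so make sure it discards most single cells, and commit to it before testing genotypes.

Now measure both masks in the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare. For each animal, divide summed stained area by summed outline area and multiply by 100. Present total and clustered coverage together for every region. If only clustered coverage rises, that points to a focal response.

Most labs do see total coverage increase, so check what your own tissue does by overlaying the masks and nudging the settings.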